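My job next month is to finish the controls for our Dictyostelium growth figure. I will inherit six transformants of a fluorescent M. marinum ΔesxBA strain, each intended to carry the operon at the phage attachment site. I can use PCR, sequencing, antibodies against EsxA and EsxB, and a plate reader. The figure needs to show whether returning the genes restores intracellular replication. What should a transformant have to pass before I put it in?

Above all, I must infect amoebae with each genetically correct transformant, beside wild type and the deletion parent, before rejecting any over a blot. A complement of this kind can reach roughly wild-type growth in Dictyostelium with no detectable EsxA in broth, even when the wild-type lane is clear. If I demanded a band, I might throw out all six and rebuild a strain I already had.

To prepare, I will verify the genotype and insert sequence of each transformant and make sure it grows normally in broth. Those checks decide who enters the infection.

I still want to describe expression, so I will probe lysates and filtrates for both proteins, with both reference strains on the membrane. A long exposure may reveal a trace of EsxB in the lysate. I must not write that up as detection of EsxA, for which it is only indirect evidence.

For the infection, I will wash away uningested bacteria and check that starting loads are similar. The medium will contain 5 µg/mL streptomycin and 5 U/mL penicillin, because bacteria growing outside the cells would add to the signal. I will read GFP for 72 hours at 25°C, divide each well's fluorescence by its starting value, and compare these fold changes across independent experiments. The evidence is too narrow to predict how many bandless clones will rescue.

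What if rescue is partial or absent? Too little expression would remain a possibility. I would recheck the construct and run thin-layer chromatography for PDIM, an envelope lipid whose loss gives intermediate growth in amoebae. Hemolysis stays about normal without PDIM, so it would miss that problem. With both checks in order, I would move to another clone or construct.

The legend will state expression and rescue separately, and will not infer normal secretion from growth. A transformant goes into the figure if it repeatedly beats the deletion parent and comes close to wild type.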